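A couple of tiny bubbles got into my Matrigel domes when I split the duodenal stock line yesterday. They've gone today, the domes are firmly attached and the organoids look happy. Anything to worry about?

No, there's nothing to worry about. Tiny bubbles are common after a split, and they usually disappear within a day as the trapped air dissolves into the medium. They only become a nuisance when they're large or numerous enough to lift or break up a dome, or when they get in the way of imaging. Yours have gone, the domes are attached and the organoids look healthy, so feed and split on your usual schedule.

To get fewer next time, set the pipette a little below the total volume when resuspending, keep the tip under the surface, and stop at the first stop when dispensing. Making about 10% extra saves you chasing the last drop, which is where most of the air gets in. If a big bubble does land in a dome, draw it off with a fine tip before the gel sets, and leave the small ones alone.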